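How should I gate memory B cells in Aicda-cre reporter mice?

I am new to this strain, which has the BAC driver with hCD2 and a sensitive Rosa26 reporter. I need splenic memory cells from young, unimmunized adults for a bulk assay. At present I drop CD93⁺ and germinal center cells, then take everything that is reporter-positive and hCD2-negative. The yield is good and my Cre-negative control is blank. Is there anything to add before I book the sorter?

Best answer: Yes, look at the reporter in the CD93⁺ cells you are dropping. B cells can make enough Cre during development to become labeled while appearing hCD2-negative. They later shed CD93 and land in your gate as naive cells, where they may be the majority. Your control has no Cre, so it would be blank either way.

For each mouse, calculate (percent labeled among transitional T2 cells)/(percent labeled among mature non-germinal-center cells). That is roughly the portion of your gate that development explains, provided labeling is stable and survival is equal. Not every lab sees a large background, so check yours, and recheck if you change age, driver or reporter.

Use your present gate as a parent and sort IgM⁻IgD⁻ cells within it, ideally verifying IgG or IgA. For unswitched memory, remove marginal zone cells and take IgM⁺ cells with CD73, CD80 or PD-L2 into another tube. Your yield will drop sharply, and you should report that marker-negative memory is missed. Make up the numbers with more mice, because a bulk assay averages in every naive cell you admit.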